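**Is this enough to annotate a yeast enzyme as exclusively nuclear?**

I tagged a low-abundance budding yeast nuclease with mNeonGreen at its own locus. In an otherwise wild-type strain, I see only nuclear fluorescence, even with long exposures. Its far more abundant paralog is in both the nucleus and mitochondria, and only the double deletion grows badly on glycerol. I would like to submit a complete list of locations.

**Best answer:** Image the same native-promoter fusion in a verified paralog deletion strain alongside wild type, with a mitochondrial marker and matched settings. A scarce protein can remain undetectable in one compartment while its abundant, redundant partner is present, despite long exposures. As a second test, image a strong-promoter fusion in wild type. Mitochondrial signal in both tests supports targeting, while signal from overexpression alone could be mistargeting. Report each location with its conditions. The evidence for this effect is thin and comes from plants, so check any difference by restoring the paralog.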